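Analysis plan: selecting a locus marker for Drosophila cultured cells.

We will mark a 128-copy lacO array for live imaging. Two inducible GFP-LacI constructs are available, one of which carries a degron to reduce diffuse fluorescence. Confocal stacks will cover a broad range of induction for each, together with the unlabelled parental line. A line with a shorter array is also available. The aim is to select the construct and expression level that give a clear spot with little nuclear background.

Rationale. Occupancy will be measured for each construct, since free concentration and published affinity cannot establish it. Degradation removes bound protein and acts as a second off-rate: Kd,app = (koff + kdeg)/kon, where the constants describe dissociation, degradation and association. For a slowly dissociating binder, spots may be an order of magnitude dimmer at equal background. That expectation comes from one degron in yeast and may partly reflect direct interference, so we will not calculate the penalty from half-life.

Measurement. The constructs will be analysed separately, as follows.

1. Acquire all images with identical settings, and subtract autofluorescence using the parental line.
2. Integrate each cell's background-subtracted spot and a surrounding nuclear ring.
3. Locate the plateau of spot intensity against ring intensity, and assign it N = 256 molecules, two per operator.
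4. Calculate free concentration as C = N × (ring intensity/plateau intensity)/(ring area × depth of field × Avogadro's number), expressing volume in litres.
5. Fit spot/plateau = Cⁿ/(Kd,appⁿ + Cⁿ), with n free. If all cells are saturated, report only an upper bound on Kd,app.

The primary comparison will be spot intensity at matched background below saturation, because saturation hides the effect of turnover.

Validation. The plateau must scale with operator number, and concentrations must agree with tagged proteins of known abundance. Incomplete filling at the plateau would bias Kd,app upward.

Decision. Our default is stable protein from a weak promoter, at the lowest expression near saturation. Longer exposure will not be the remedy for poor binding, since a spot r times dimmer needs about r² times the exposure when background shot noise dominates. If binding needs further improvement, we will ensure that GFP is at the C-terminus, away from the DNA-binding domain, and that the operators are symmetric. Both offer severalfold gains, whereas nucleosome exclusion offers little and will come last.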